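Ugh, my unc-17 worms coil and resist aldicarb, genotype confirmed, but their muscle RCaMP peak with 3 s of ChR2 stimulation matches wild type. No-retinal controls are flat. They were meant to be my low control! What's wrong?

Probably nothing is wrong with the worms. Vesicle-loading mutants like unc-17 can reach a normal calcium peak despite releasing very little acetylcholine, probably because the muscle becomes more excitable. The defect shows as earlier decline under sustained stimulation, presumably as usable vesicles run out, and 3 s is too short to see it.

Run both strains side by side under continuous blue light, about 120 s for pooled wells. Subtract any blue light offset, divide each trace by its own peak and compare a late window, starting with 90 to 120 s. Single animals peak and fade several times faster, so take their window from your wild type traces. Expect unc-17 to fall further, but confirm that for your allele in three independent replicates.

If they still match, consider these:

- Strong stimulation may saturate the readout. Try pulses of about 10, 30, 100 and 300 ms, then roughly a tenth of your light intensity, resting them 30 to 60 s between trials. If they separate, use a setting that gives about half the maximal wild type response.
- A lower resting signal may be inflating the mutant's dF/F. Compare raw baselines and absolute changes at identical settings.

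Faster paralysis on levamisole would support muscle compensation. Also check that ChR2 is in the cholinergic neurons, since expression in muscle would bypass the synapse entirely.

For a dependable low peak, I'd use a receptor mutant such as unc-29, or unc-29 with acr-16 to remove nearly all the response, and keep unc-17 as your fatigue control. Meanwhile, wild type without retinal gives you the floor.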